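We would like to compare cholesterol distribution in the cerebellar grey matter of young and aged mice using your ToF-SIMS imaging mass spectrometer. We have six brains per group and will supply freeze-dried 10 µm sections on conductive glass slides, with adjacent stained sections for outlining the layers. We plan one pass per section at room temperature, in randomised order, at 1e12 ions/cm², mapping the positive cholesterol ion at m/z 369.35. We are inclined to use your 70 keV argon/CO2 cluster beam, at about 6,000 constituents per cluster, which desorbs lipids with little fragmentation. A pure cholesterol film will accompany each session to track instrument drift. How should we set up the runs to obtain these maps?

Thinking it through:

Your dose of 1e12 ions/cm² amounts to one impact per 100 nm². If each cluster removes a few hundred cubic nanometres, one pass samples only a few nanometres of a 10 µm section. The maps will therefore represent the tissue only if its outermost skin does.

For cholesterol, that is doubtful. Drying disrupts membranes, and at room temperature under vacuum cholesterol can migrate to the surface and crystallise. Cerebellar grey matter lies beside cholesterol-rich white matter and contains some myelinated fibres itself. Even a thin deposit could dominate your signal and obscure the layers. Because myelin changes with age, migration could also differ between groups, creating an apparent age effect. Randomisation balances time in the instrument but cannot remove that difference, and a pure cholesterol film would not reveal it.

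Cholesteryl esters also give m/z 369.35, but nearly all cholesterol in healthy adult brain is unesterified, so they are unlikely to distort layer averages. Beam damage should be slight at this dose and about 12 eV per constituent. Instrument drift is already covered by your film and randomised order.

Will so gentle a pass produce enough ions, though? Grey matter holds less cholesterol than white, and your counts depend on how much is ejected and ionised as well as how much survives intact. A bright pure film would not establish sensitivity in tissue.

That raises a doubt, but beam rankings are experimental findings and cannot be calculated from these settings. Argon/CO2 tends to leave cerebellar grey matter nearly blank at m/z 369.35, whereas water clusters generally show its cholesterol clearly. C60 can give more signal than argon/CO2 despite fragmenting more, but its grey-matter performance differs between laboratories.

Use water clusters, starting near 20,000 molecules at 70 keV, and keep your dose, film and randomised order. First compare the beams at matched dose on spare tissue, averaging about five areas each of grey and white matter. Also compare a section kept cold throughout with a room-temperature one, to see whether migration alters the layers. I am fairly confident in this beam choice, although evidence for the size of its advantage is thin.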